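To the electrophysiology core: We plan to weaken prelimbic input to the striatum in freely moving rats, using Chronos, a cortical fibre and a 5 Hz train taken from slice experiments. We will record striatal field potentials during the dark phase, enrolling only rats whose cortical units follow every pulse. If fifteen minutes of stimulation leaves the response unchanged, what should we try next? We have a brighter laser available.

Most people would suspect too little light, but your enrolment rule already establishes that the light drives the cells.

What remains untested is the move from isolated tissue to a whole animal. A procedure's reputation is earned under particular conditions, and elsewhere it can be delivered perfectly without producing its usual result. Some slice protocols do change responses in awake animals, while others do essentially nothing. Reports conflict, and nobody knows why.

In the awake mouse, the orbitofrontal projection to dorsomedial striatum can be unmoved by either 5 Hz or theta-burst, yet strongly depressed by several minutes at 60 Hz. For your rats, this raises only a suspicion. If it applies, though, you could spend weeks raising the power and end by wrongly calling the pathway rigid.

We would next screen several trains side by side. Assign rats to your 5 Hz train, to 1 Hz, which weakens some other pathways, to five minutes at 60 Hz, or to test pulses alone. Confirm that units follow the fastest train, and track movement, since it can alter running speed. Probe at 0.2 Hz for half an hour on each side of induction, and express peak-to-peak amplitude as a percentage of baseline. Average electrodes within each rat, then subtract the change in the test-pulse group. Adopt a train only if the confidence interval supports a depression large enough for your purpose.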